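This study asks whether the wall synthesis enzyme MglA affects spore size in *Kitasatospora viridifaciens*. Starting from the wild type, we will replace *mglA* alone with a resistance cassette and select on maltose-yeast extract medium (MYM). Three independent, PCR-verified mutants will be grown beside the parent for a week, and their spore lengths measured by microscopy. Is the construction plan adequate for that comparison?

The choice of selection medium matters in this organism when the target is *murG*. That deletion is missed on MYM and recovered on high-sucrose L-phase medium, even though the finished mutant sporulates normally on MYM. Our target, however, is *mglA*, in a background where *murG* remains intact, and this deletion is readily obtained on routine plates. A second selection medium would add work without solving any problem. We will select on MYM, verify by PCR that no intact *mglA* remains, and measure the spores as planned.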